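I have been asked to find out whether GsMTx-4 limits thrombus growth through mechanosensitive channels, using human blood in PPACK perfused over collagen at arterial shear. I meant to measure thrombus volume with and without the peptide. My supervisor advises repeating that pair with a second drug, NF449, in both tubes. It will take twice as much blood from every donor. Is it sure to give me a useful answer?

Yes, for showing action beyond P2X1, the ATP-gated channel that NF449 blocks. The design works under these conditions, and GsMTx-4 still shrinks thrombi substantially with NF449 present.

Without the extra pair, I could not separate the targets. The peptide takes about 40% off P2X1 calcium responses in washed platelets, and NF449 alone takes roughly a third off thrombus volume. I might therefore credit mechanosensitive channels with too much. I am inferring from washed cells that the peptide's partial block and NF449's complete block carry over to blood.

What I will not get is an exact mechanosensitive share. Nobody has tested whether those channels help release the ATP that opens P2X1, in which case NF449 would conceal some of their role. The gap between my two estimates is therefore no measure of off-target action.

I will split every donation into vehicle, 2.5 µM GsMTx-4, 1 µM NF449 and both. I will report the peptide's total reduction relative to vehicle, and the combination's reduction relative to NF449 as its action beyond P2X1.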